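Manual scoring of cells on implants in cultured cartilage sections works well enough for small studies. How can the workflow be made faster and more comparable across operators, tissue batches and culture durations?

I would move to automated nuclear counting in QuPath with blinded human review, and standardize sampling first, since inconsistent sections and boundaries can outweigh counting errors.

1. Fix the section thickness, orientation and imaging settings. Take three to five evenly spaced vertical levels per explant from a random start. DAPI is easiest to segment unless the implant autofluoresces.
2. Define the implant surface, interface and interior in writing, then generate depth bands, perhaps 100 µm wide, by script.
3. Try the built-in cell detection, switching to StarDist or Cellpose for crowded nuclei.
4. Validate against 20 to 30 images counted by two people, spanning batches and durations. Check Bland-Altman plots for bias in dense, late cultures, then lock the settings.
5. Report surface cells per millimetre, interior cells per square millimetre and penetration depth. Record detached implants as missing rather than zero.
6. Grade articular surface erosion in each section from 0 (smooth) to 3 (completely lost), against fresh explants. Eroding cartilage can release cells onto unseeded implants, making older or deteriorating cultures look better at recruitment. This may not hold everywhere, so plot counts against grade within each duration to check.
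7. Include a common control in every tissue batch and a reference section in every staining run. Average sections within each explant and include donor in the statistical model.

Keep a small atlas of borderline cases for training operators, and recount about 10% of images to catch drift. If segmentation stays unreliable, manually counting systematically sampled fields still saves time. For total cellularity alone, a DNA assay on removed implants is quicker.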